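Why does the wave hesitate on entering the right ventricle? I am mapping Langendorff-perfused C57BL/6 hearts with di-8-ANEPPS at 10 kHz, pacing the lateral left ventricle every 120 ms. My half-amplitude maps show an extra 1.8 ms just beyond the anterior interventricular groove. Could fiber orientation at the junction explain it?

That whole delay could be artifact. Check your raw right ventricular upstrokes for a fast rise followed by a slower one, probably septal fluorescence. The added height makes half-amplitude times roughly 2 ms late.

Retime all pixels at the Savitzky–Golay derivative peak, using the shortest stable window and making sure it picks the first phase. Expect this to remove only about half the error. These sizes rest on sparse evidence, so report both timings, and check against the steepest downstroke of unipolar electrograms before invoking fiber orientation.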